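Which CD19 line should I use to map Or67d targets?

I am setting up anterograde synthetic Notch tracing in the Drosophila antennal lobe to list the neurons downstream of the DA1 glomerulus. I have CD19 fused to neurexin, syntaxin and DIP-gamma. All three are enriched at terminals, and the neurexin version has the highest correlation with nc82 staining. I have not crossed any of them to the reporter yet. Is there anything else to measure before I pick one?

Most people would take the line with the best nc82 overlap and call every labeled cell a partner. That can overestimate connectivity. All three of your fusion types can look presynaptic and still label projection neurons of unrelated glomeruli, as untargeted ligand does. The likely reason is that ligand left elsewhere on the axon activates receptors on cells it merely touches. Looking for clean axon shafts will not settle it either, because syndecan fusions appear along axons and can still trace selectively.

Choose by whether known non-partners stay dark.

1. Obtain neuronal synaptobrevin and syndecan fusions. The CD19 extracellular domain belongs after the transmembrane segment of the former and at the amino terminus of the latter. Use the receptor with neuroligin's intracellular domain for postsynaptic targeting.
2. Drive each ligand in Or67d neurons. Express the receptor in projection neurons covering many glomeruli, leaving out local interneurons, whose arbors would hide the dendrites. Use a membrane-bound reporter.
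3. Make the deciding count, which is the number of labeled uniglomerular neurons with dendrites outside DA1. Do the same in siblings lacking the Or67d driver, and discard any ligand that exceeds that background. Score multiglomerular cells separately, since they may really receive DA1 input.
4. Check the DA1 cell count against published anatomy. Even a specific ligand can miss an entire expected group, so stain for the receptor's tag before believing an absence.
5. Compare one ligand copy with two. A partner invisible at the lower dose can appear in most lobes at the higher one, but you must repeat step 3.
6. Run both ligands and report the fraction of hemispheres containing each partner.

Experience varies among labs, and the support is limited to particular overexpressed constructs in a few glomeruli, so verify even the recommended pair yourself. New partners need electron microscopy or paired recordings.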